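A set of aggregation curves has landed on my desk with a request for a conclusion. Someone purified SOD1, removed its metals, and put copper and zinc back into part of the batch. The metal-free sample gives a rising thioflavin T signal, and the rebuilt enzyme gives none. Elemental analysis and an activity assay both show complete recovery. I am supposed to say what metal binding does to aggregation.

Copper can catalyze irreversible oxidation of free cysteines while it refills an enzyme, and both of those quality checks will still pass. So I can't assume that only the metals differ. Rebuilt SOD1 can stay flat even where cell-metalated SOD1 aggregates.

My first request will be for as-isolated protein and its metal content. I'll compare its thiols with those of the other two samples by maleimide-PEG labeling in SDS, where each reactive cysteine slows the band on a gel. Any loss calls for intact mass analysis and another labeling after reduction and cleanup.

I'll then run the rebuilt enzyme under conditions that aggregate the as-isolated protein, and remove its metals once more. Retained thiols plus returning aggregation would let me credit binding. Anything less sends me to as-isolated versus apo, with actual occupancy stated.

Metals probably protect, and oxidation's role in the block is unproven. For now I'll write that the rebuilt preparation gained no fluorescence during the run, and that we haven't separated binding from modification during reconstitution.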